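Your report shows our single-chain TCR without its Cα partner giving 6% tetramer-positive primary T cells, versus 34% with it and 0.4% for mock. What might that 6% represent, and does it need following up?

Most likely, the 6% are cells in which the single chain has borrowed the constant domain of an endogenous TCR α chain. Its Cβ needs a Cα to assemble with CD3 and reach the surface, and primary T cells supply one. At fifteen times mock, it deserves following up, because it suggests residual mispairing. It doesn't mean that 6% mispair when your Cα is present and competing, and it misses any hybrids that no longer bind tetramer.

Less likely are Cα-independent surface expression in the highest expressers, or staining artefact. Check the existing plots for live singlets and comparable transduction, then repeat in two or three donors with an irrelevant tetramer.

The quickest test is to express the single chain in TCR-negative Jurkat 76 cells alone, with Cα, and with several unrelated full-length α chains, staining for CD3, Vβ and tetramer. Rescue by full-length α supports borrowing, whereas staining alone suggests independent export. A lone α overstates pairing, so judge its extent with a competing β from another Vβ family. Losing the 6% after TRAC knockout would confirm borrowing in primary cells.

If it is borrowing, use a tagged α, without β, to see whether pairing persists with your Cα present. Also check for Vα replacement, which could create new specificities. Make a CDR3α point mutant that expresses but loses tetramer binding, and see whether the intact parental α restores binding in primary cells. A stabilising Vα-linker disulfide can reduce replacement, but borrowing may remain. For that, deliver Cα from the same vector, with TRAC knockout as the fallback. Make sure the guide spares your own Cα.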